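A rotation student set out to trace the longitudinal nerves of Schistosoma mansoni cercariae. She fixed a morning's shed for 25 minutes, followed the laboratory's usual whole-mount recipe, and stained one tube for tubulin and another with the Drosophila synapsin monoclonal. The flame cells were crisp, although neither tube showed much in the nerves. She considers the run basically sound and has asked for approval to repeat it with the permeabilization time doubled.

I would not approve that repeat, because our usual recipe permeabilizes with Proteinase K. As little as 2 µg/mL for five minutes often leaves nerves undetectable with anti-tubulin while preserving flame cell labeling. Synapsin staining is also vulnerable, most likely because its epitope is digested. Her slides fit this pattern, and doubling the treatment would probably deepen the loss.

She should take a new shed and drop the enzyme entirely. Fixation should last 2 hours, starting with vigorous mixing into an equal volume of 8% formaldehyde in artificial pond water. After a rinse in PBS plus 0.3% Triton X-100, the larvae need 20 minutes in 1% SDS in PBS. She can then rinse, block and apply antibodies as before.

Her test of success should be synapsin in the neuropil, the cords and commissures of the head, and the paired tail cords. Tyramide amplification is worth trying if these are weak. Support for this recipe is qualitative, and we don't know how much the long fixation and SDS each contribute, so she should keep both. Digesting one extra aliquot would check my diagnosis.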